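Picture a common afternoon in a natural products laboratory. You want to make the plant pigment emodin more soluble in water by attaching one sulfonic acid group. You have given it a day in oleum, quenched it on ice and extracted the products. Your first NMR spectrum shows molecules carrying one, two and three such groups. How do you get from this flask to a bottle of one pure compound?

You let the mixture simplify itself. Stir the unneutralized crude in acetonitrile/hexane at room temperature for about three hours, confirm by NMR that the extra species have left every phase, and then purify. Away from oleum, sulfonation reverses. You might predict that some disulfonic acid would survive, but with emodin it disappears along with the trisulfonic acid, and you end up with essentially one monosulfonic acid. An immediate column would throw away your future product. This is established only for emodin, so follow any other substrate over time.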